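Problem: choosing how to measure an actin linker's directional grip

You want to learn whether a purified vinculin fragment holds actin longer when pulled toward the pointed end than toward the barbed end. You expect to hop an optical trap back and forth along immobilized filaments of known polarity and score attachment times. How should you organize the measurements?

Each attachment time comes from a bond that was loaded abruptly, held under force and accepted by your event criteria. The resulting asymmetry can depend on that whole procedure. A non-cross-linked mouse dynein stalk fusion lets go faster forward under jumps but has no detectable preference under slow ramps. For your vinculin fragment, treat this as a risk to check.

Split one preparation between jumps and ramps. For ramps, park the trap and sweep the stage in both directions, starting with a nominal 5.6 pN/s. A strong binder calls for roughly 0.06 pN/nm at 90 nm/s. Accept only attachments beginning at zero force, and fit the final 200 ms before rupture to get the actual loading rate r(F).

Above 0.5 pN, compute k(F) = r(F)p(F)/S(F), where p is the rupture-force probability density and S is the fraction still attached. Plot these rates with the jump rates, separately for each direction.

If well-sampled forces barely overlap, collect more data before deciding. If the curves disagree, report both and call the asymmetry protocol dependent. If they agree, continue with jumps over that range.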